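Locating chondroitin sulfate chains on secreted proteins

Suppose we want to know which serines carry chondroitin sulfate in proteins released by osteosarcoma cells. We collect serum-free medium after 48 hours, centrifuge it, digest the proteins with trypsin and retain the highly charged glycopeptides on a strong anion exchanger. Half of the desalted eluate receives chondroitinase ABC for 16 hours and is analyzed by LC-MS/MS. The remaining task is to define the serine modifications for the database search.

A fully trimmed chain leaves an unsaturated hexasaccharide, but searching for that alone assumes the enzyme finished. Nucleic acids in the medium also bind the exchanger, and they inhibit chondroitinase ABC. Even after 16 hours, the commonest remnant may be an octasaccharide, which such a search overlooks without warning.

For the existing data, define the added mass as 993.2809 + 379.1115n + 79.9568s Da, with n extra disaccharides and s sulfates. Let n run from zero to four, permit sialic acid (291.0954 Da), and prune the list after verifying spectra.

Treat the unused half with nuclease before the lyase. Incubate it with benzonase for two hours at 37 °C in 50 mM Tris-HCl, pH 8.0, containing 2 mM MgCl2 and 1 mM CaCl2. Heat-inactivate, remove the fragments by ultrafiltration, and then add chondroitinase ABC.

Evidence for this effect is narrow, and its size probably varies with nucleic acid load and enzyme dose. Measure it by comparing the halves, summing each remnant size over charge states, adducts and sulfate losses. Medium with little nucleic acid should give mostly hexasaccharides either way.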